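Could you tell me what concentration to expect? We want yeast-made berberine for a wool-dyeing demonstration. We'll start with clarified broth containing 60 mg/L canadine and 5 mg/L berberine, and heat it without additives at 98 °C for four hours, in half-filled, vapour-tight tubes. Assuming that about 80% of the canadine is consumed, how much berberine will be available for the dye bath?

Most people would worry about evaporation distorting the concentration, but your vapour-tight tubes take care of that. My concern is that you're forecasting the end of a sequence from its beginning. Any signal that changes partway through counts unfinished material as finished. Assays for loading the protein ring cohesin onto DNA have this trouble: a halfway complex survives cold salt washes just as the fully loaded one does, inflating the count.

Likewise, a canadine molecule counts as consumed after one chemical step, although it must lose four electrons to become berberine. Simple subtraction promises about 48 mg/L of new product. At four hours in yeast broth, however, product may account for just 20–30% of consumption, so budget for roughly 10–15 mg/L on top of your original 5. Don't discard the bath as spoiled, because much of the remainder is probably waiting in partly oxidized forms.

Allow about 36 hours at 98 °C, which can give around four times the product. Beforehand, run identically filled replicate tubes for 0, 4, 12, 24, 36 and 48 hours, and adopt the time at which berberine itself stops climbing. Net yields vary among broths from about a third to 80%, so size the dye bath from your own measurement, and deduct the original 5 mg/L when calculating the yield.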